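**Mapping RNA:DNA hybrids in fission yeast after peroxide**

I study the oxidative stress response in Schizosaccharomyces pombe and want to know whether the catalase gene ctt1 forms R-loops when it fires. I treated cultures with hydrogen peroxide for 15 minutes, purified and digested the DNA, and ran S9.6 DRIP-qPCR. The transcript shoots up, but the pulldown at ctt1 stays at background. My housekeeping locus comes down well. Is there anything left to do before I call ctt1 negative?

**Best answer**

Yes, look again in fixed cells. DRIP sees only hybrids that last through purification and digestion, and those at a freshly induced gene may fall apart first. Your housekeeping locus shows only that its own hybrids lasted. Crosslink tagged RNase H1, which binds hybrids, and pull that down instead (R-ChIP). Here is a budding yeast recipe to adapt.

1. Prepare a strain with regulatable FLAG-tagged RNase H1 and an empty-vector partner. With a tet-off system that works in your organism, use 5 µg/mL doxycycline and remove it 16 hours before harvest.
2. At OD600 0.5, give half of each culture peroxide.
3. **Fix before you spin.** Treat 20 OD units at culture temperature with 1% formaldehyde and 100 mM potassium phosphate, pH 7.5, for 10 minutes. Quench with 0.27 M glycine, wash cold and freeze.
4. Bead-beat in 1 mL of 50 mM HEPES pH 7.4, 140 mM NaCl, 1 mM EDTA, 1% Triton, 0.1% deoxycholate and protease inhibitors. Sonicate, spin five minutes at 2,500 × g and reserve 2% as input.
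5. Bind to 25 µL anti-FLAG agarose overnight at 4 °C.
6. Wash twice each in lysis buffer, lysis buffer plus 360 mM NaCl, and 250 mM LiCl ChIP buffer, then once in TE.
7. Elute in TE with 1% SDS for 10 minutes at 65 °C. Add proteinase K and 250 mM NaCl, incubate an hour at 42 °C and 30 minutes at 65 °C, and purify.
8. Amplify the ctt1 body and an intergenic site. Percent input is about 2 × 2^(Ct_input − Ct_IP).

Believe a signal that rises with peroxide and beats both the intergenic site and the treated empty vector, since busy genes give spurious ChIP signal. Don't normalize to housekeeping genes, which stress can repress.

Occupancy is indirect evidence, and extra enzyme can remove some hybrids. The advantage over DRIP is unproven in your system, so also check whether a linked phenotype worsens in a THO mutant and eases with RNase H1 overexpression.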